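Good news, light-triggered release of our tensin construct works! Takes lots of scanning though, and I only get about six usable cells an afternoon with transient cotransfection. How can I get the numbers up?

Make a stable line and illuminate many cells at once. The line will probably help most, because cotransfection leaves few cells with the right amount and ratio of both components.

Tensin is large enough to hurt lentiviral titers, so I'd use piggyBac, with a different selection marker for each component. Sort for low to moderate expression of both, using your successful cells as the brightness guide. A pool is fine and takes two to three weeks. Freeze some early, and use an inducible promoter if expression fades or adhesions look abnormal.

To cut the scanning, try a widefield LED at your activation wavelength through a 20x or 40x objective. Run a short dose series and take the lowest exposure that gives full release, checking that a light-insensitive control tolerates it. If you need subcellular release, scan only small regions over the adhesions, and test whether fewer passes work equally well. If your switch is AsLOV2-Zdk2, links can reform between passes, so try the slower-rebinding V416L variant before making the line, unless you need quick recovery.

Meanwhile, you can gain a lot with your transients. Try three plasmid ratios, tile the dish in a channel that won't trigger release, and mark fifteen to twenty good cells. Then stagger activation and image them as a multiposition series with autofocus, if your response is slow enough. Include unlit cells as controls, and spread the final numbers over at least three independent days.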